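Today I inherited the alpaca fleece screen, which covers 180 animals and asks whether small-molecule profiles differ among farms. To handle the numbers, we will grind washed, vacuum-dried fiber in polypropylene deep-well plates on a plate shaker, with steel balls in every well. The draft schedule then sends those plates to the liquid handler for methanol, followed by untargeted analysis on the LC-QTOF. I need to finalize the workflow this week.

Each well is really a small plastic milling tube. The balls will scuff its wall, and dispensing methanol there will leach contaminants into my extract. I cannot count on sturdier plates to prevent that. Blank wells would flag the extra peaks, but they would not give me back fleece signals suppressed in the ion source.

So I need a dry transfer ahead of the liquid handler. Racked individual tubes would make that practical, because I could pour each powder into its own clean, tared tube. I will hold back the balls, avoid scraping or rinsing, and weigh the powder before any methanol goes in. That means many weighings, but reporting intensity per milligram transferred takes care of uneven recovery.

My blanks will be shaken with balls and mock-transferred, and features under three times the blank will go. Empty vessels may wear differently, so I will also search the fleece data for polymer series.

Support for this precaution is slim, and I do not know its size on our shaker. I will first compare feature counts and total signal in directly extracted and transferred blanks.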